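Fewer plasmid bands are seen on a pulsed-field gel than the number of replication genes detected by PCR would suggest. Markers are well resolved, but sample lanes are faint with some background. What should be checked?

Check DNA yield and quality in the plugs first. Sharp markers largely clear the running conditions, and faint sample lanes with background suggest that weak plasmid bands are being lost through poor lysis, low loading or degradation. The count cannot be trusted until those lanes improve.

Run untreated, buffer-only and S1-treated slices beside a strain with known plasmids, prepared at the same time. Bright wells with little in the lanes suggest incomplete lysis or trapped circles, while faint wells suggest too few cells. Try two to four times the cell density from a fresh culture, add a lysozyme step for Gram-positives, and digest overnight with about 1 mg/mL proteinase K in EDTA and sarkosyl at 50 °C. Wash thoroughly before any enzyme treatment.

Large circles need linearizing to give reliable bands, so include S1 if it was omitted. Smearing only after S1 calls for less enzyme, which can be titrated over roughly 0.1 to 10 units per slice. Smearing in the buffer-only sample points to residual nuclease and the need for more proteinase K. If even untreated DNA smears, make fresh plugs and try 50 to 100 µM thiourea in the running buffer, since some strains' DNA degrades in Tris during electrophoresis. A sensitive stain such as SYBR Gold helps with weak bands.

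If clean, well-loaded lanes still show too few bands, the difference may be real. Large plasmids often carry several replication genes, two plasmids of similar size can comigrate, and a replication gene can be integrated in the chromosome. Small plasmids stain weakly and may run off, so examine a plasmid prep on a conventional gel too. Repeat the PCR on the culture used for the plugs to exclude plasmid loss.

A blot probed for each replication gene will assign it to a band or the chromosome. Long-read sequencing is the better fallback when two probes mark one band, because it distinguishes a multireplicon plasmid from two comigrating ones.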